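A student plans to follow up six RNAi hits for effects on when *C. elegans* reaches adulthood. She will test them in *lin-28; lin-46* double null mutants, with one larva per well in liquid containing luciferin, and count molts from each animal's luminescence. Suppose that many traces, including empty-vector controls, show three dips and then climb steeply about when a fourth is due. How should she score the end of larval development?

**1. Most people would first count three dips and attribute the climb to vulval bursting. What does that miss?**

It misses a likely fourth attempt at molting. In liquid, roughly half of these double mutants show a rise in place of the fourth dip, and those animals fail to shed their pharyngeal cuticle properly. Bursting also raises the signal, so the trace alone cannot identify the tissue.

**2. Why does the light increase, and does the scoring depend on that?**

The source is unknown, although tissue damage is a possibility. Scoring rests on anatomy, so she can proceed without an explanation.

**3. What should she do before ranking the hits?**

She should record each such rise as a suspected defective molt, stop the run, and recover the animals, matching each to its trace. Using differential interference contrast microscopy, she should look for attached mouth cuticle, a torn pharynx and vulval rupture, comparing with normally dipping animals from the same plate. Where shedding failure is confirmed, she reports three completed molts and a defective fourth.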